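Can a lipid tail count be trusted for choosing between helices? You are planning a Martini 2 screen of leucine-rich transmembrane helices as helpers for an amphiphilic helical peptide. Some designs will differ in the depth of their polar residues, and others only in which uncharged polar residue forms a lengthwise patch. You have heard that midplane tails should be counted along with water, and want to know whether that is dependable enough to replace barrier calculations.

Without the tail count, you risk throwing away the best member of the depth series. Hydration rises and then falls as polar residues move inward, while the barrier generally continues downward. Central residues push tails out of the midplane without letting more water in, and this produces a considerable fraction of their benefit.

Counting tails is a practical means of detecting that disturbance. Whether it will put every design in the right order is less certain, so allow for a few barrier calculations.

1. Separate the two series. Water follows the barrier well when only the uncharged residue of a lengthwise patch changes. Differences in depth or in a central residue call for both counts.

2. Include matched central, intermediate and near-terminal designs, together with a fully hydrophobic reference.

3. Simulate each helix by itself in the bilayer for 1 μs, with replicas to resolve water differences as small as a few percent.

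4. Find the average number of tail beads no more than 2.0 nm from the helix laterally and 0.5 nm from the midplane. A value below the reference indicates depletion.

5. Find the average number of water beads no more than 2.5 nm away laterally and 2.0 nm from the midplane.

6. For a tentative order across depths, put the most depleted designs first and let water separate equals.

7. Compute barriers for the central and wettest designs whenever the counts disagree or are too noisy to distinguish them. Laboratories have reached differing results here, so also do this once when setting up your system.

8. If you change the force field or crossing peptide, or move to real membranes, compare crossing for central and shallower designs directly, as the pattern may not carry over.

For the present screen, rank the patch series by water, apply both counts to the depth series, and advance its central designs even when they are dry.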